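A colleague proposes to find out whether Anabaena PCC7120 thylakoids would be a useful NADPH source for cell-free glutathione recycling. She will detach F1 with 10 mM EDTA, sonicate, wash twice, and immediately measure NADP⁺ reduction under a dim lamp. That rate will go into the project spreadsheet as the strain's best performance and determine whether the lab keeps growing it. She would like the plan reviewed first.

The plan could reject a good strain, because the washed membranes may be short of light-harvesting antennae. In Synechocystis PCC6803, this treatment leaves scarcely any phycobilisomes. At 50 µmol photons m⁻² s⁻¹, those membranes outpace untreated ones by only a third or so, yet become about twice as fast again when phycobilisomes are put back. Anabaena uses the same kind of antenna, so this is the first remedy to try, although the size of its benefit there is unproven.

After the second wash, she should dilute to 5 µg chlorophyll/mL with purified phycobilisomes supplying 18 µg/mL phycocyanin and 9 µg/mL allophycocyanin. The mixture should stand unlit at room temperature for 20 minutes before being pelleted and resuspended for assay.

Unstripped membranes need the same supplement, since isolation also costs antennae. Running part of that control with 5 µM FCCP will show whether her stripped, supplemented sample approaches the uncoupled rate under her lamp. She should judge the strain on its rate with the antennae restored.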